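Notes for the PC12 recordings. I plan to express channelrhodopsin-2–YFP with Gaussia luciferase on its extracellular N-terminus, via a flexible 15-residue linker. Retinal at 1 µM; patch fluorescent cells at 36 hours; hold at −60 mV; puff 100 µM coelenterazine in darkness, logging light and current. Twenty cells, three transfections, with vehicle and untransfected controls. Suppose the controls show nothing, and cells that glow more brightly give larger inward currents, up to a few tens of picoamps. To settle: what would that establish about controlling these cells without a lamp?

Let's draw the chain. Coelenterazine reaches the luciferase outside the cell, the enzyme emits blue light near 480 nm, and channelrhodopsin-2, a few nanometres away, absorbs well there. With retinal supplied and the cell at −60 mV, opening should give an inward cation current, which is what we see.

Could the attached luciferase hinder the channel? It is a small enzyme on a flexible linker, and the retinal sits within the membrane helices, so severe interference is unlikely. More to the point, hindrance would reduce the current, and couldn't create one that depends on substrate. It might affect efficiency, but our conclusion would survive. A blue-light pulse at the end of each recording would show what fraction of the available current we recruit.

We should also ask whether something else produces the current. Brighter cells carry more channel as well as more enzyme, so the correlation alone isn't a light dose-response curve. However, vehicle controls cover the puff and solvent, and untransfected cells cover coelenterazine acting on native channels. An alternative would need an expression-dependent chemical effect of the expected sign that also scales with glow. That is much less likely than a blue-sensitive channel responding to its attached blue emitter, especially if current and light follow similar time courses.

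So we would have good evidence that the fusion lets us drive a depolarising current in PC12 cells by adding a chemical, with its own bioluminescence replacing the lamp. At a rough input resistance of 0.5 to 1 gigaohm, 20 pA would give 10 to 20 mV, which could be useful. We wouldn't yet have shown firing, secretion or lamp-like timing, since the voltage was clamped and the kinetics depend on substrate delivery and the decay of the glow. Current-clamp recordings would tell us how much control that current gives.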